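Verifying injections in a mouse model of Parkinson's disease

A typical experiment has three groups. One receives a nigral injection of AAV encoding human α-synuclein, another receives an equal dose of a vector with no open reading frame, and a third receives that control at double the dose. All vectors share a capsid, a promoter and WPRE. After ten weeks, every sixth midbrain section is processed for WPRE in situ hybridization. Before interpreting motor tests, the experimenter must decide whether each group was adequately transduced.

Most people begin by measuring mean staining density, expecting it to follow dose. Across these constructs, that can make good control injections look like failures. A coding transcript usually fills the cell body, while a null transcript remains punctate and gives less signal. Even a higher null dose may look weaker, and extensive neuron loss in the α-synuclein group cannot be relied on to close the gap. The probable cause is nuclear retention or rapid cytoplasmic decay of untranslated RNA.

Delivery is better judged from anatomical spread and vector DNA, as follows.

1. Establish doses by droplet digital PCR. Titers from qPCR may differ from these by a factor of about two.
2. Specify before analysis that weaker null staining is compatible with equal delivery. Equal density must not be required, motor scores must not be normalized to it, and no common intensity limit should govern exclusion.
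3. Calibrate detection on pilot sections alongside uninjected tissue. Settings chosen for filled neurons can erase the isolated puncta of controls.
4. Draw a boundary around the labeled cell population at each level. Calculate coverage as the enclosed area lying within the nigra divided by the entire nigral area. Do not substitute stained-pixel area, which grows with cell filling.
5. Examine counterstained nuclei at high magnification and classify labeling as punctate or cell-filling. Density remains a useful check among recipients of one construct.
6. Where equal delivery must be shown quantitatively, assay vector DNA in tissue taken before neurons begin to die.

A successful control shows puncta throughout the nigra, and the double dose should reach a broader territory. Blank or wrongly located labeling calls for review of the injection and staining. Escalating the control dose merely to match intensity risks gliosis.

This expectation rests on little evidence and predicts only a direction. The threshold, coverage and DNA steps are reasoned precautions, so each laboratory should pilot them with its own vectors.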